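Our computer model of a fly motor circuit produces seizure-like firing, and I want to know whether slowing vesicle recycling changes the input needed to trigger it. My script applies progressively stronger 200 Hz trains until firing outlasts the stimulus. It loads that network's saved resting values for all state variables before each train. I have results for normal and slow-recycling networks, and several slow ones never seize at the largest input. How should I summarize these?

Reloading the resting state is the detail that settles this. In living flies, the early trains of an ascending series can apparently suppress later seizures, so non-responders need not have started with high thresholds. Your script erases everything a train changes, which makes every step a test of an unstimulated network.

Take the first effective input as the threshold, to the resolution of your steps. Treat networks that never seize as right-censored at the largest input. Plot the cumulative fraction seizing against input for both conditions, and report medians where they are reached.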